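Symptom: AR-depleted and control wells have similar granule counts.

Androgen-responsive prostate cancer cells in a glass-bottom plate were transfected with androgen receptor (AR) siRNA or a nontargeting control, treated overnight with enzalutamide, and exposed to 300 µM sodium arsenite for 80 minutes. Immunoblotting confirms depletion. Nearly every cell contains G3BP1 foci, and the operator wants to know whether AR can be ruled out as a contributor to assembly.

**Likely cause:** The stress was too strong and the fixation too late to tell. AR's influence is lost above roughly 100 µM arsenite, probably because general stress then drives assembly unaided. Even at a suitable dose, depleted cells catch up by around 75 minutes.

**Remedy:** Correct the dose first, since earlier fixation alone is unlikely to help.

1. Incubate fresh nontargeting and AR-depleted cells for 24 hours in 10 µM enzalutamide, with matching vehicle wells.
2. Expose the nontargeting wells to 0, 10, 20, 50 or 100 µM arsenite for 60 minutes.
3. Find the smallest dose that yields obvious foci in enzalutamide wells while vehicle wells remain at baseline. Expect about 20 µM. Do not aim for a half-maximal response in vehicle wells, because the drug lowers the assembly threshold and you will overshoot.
4. Repeat the knockdown comparison with enzalutamide plus that dose. Fix sister wells at 30, 60 and 75 minutes, shifting the series if your controls run faster or slower.
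5. Score the percentage of granule-positive cells separately for each time.

**Expected outcome:** If AR contributes, depleted cells lag at 30 and 60 minutes and draw level near 75. Record this as a delay, and avoid describing AR as required.

**Checks:** Neither agent should raise counts alone. If arsenite does, reduce it. Retain a high-dose well for each siRNA solely to demonstrate that the cells can assemble granules. Blot for G3BP1, CAPRIN1, YB-1 and YTHDF3 to exclude loss of granule components. To separate transcript from protein, add an AR degrader arm and verify that AR mRNA survives. Unaffected assembly in that arm suggests that the transcript is responsible.

**Caution:** Support for these exact settings is limited. Rely on your own titration, and confirm any lag with an unrelated AR siRNA.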